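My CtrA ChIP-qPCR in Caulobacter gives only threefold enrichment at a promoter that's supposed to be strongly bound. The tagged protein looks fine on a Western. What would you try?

I'd first check which cells you're harvesting and what you're normalizing against. CtrA binds well when phosphorylated and is cleared around the swarmer to stalked transition, so a good Western doesn't guarantee high occupancy. Still, a mixed exponential culture should give clear enrichment at a strong site, so threefold probably leaves room for technical improvement.

These are the causes I'd consider, in order:

- The IP may be inefficient. A tag can blot well yet be poorly captured after crosslinking. Blot equivalent amounts of input, flow-through and eluate. If most stays unbound, check that the beads suit the antibody (protein G for mouse IgG1, including FLAG M2) and try 2 to 5 µg of antibody overnight.
- Background or primer placement may be hiding the signal. Use a 70 to 150 bp amplicon over the binding site and a negative region several kilobases from any CtrA target. Shear to about 200 to 500 bp, and add high salt and LiCl washes if background is high.
- Fixation may be off. Start with 1% fresh formaldehyde for 10 minutes at room temperature, quench with 125 mM glycine, and compare 5 and 20 minutes.
- The tagged protein may not be fully active. A C-terminal tag can interfere with CtrA degradation and sits beside the DNA binding domain, while an untagged copy competes for sites. Check that the tagged version supports normal growth and morphology as the only copy, or move the tag.
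- Too few cells may contain active CtrA. Harvest at an OD660 of about 0.3 to 0.5, or synchronize and sample when your promoter is bound, usually in predivisional cells for activated genes.

For the next run, include an untagged control and two other known targets, such as the fliQ and pilA promoters, and look at percent input. Low recovery everywhere points to capture or fixation, high recovery at the negative region points to background, and one weak target points to its primers or timing. If all remain weak despite good capture, try anti-CtrA serum on wild type cells.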